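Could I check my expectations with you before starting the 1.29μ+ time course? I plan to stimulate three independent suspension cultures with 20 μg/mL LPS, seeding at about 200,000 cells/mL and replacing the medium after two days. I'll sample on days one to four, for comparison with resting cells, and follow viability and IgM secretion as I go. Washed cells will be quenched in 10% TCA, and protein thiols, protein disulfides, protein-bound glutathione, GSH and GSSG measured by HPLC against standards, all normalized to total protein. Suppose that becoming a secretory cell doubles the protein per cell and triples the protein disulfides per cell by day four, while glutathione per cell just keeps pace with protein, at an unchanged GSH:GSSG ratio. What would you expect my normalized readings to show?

Let's start with what the method relies on. Acid quenching needs to reach the cells quickly, stop thiol exchange and separate precipitated protein from soluble glutathione. Washed lymphoid cells in suspension suit it well, and IgM precipitates with the other proteins. We also need to remember that our denominator doubles, so each normalized change is the per-cell change divided by two.

Could crowding imitate differentiation? With a doubling roughly every day, we would reach about 800,000 cells/mL at the medium change and at most around three million by day four, probably fewer as differentiation slows growth. Late nutrient depletion is possible, but we would expect it to show first in glutathione content, its ratio or viability. We have supposed that glutathione holds steady, and crowding is very unlikely to triple protein disulfides while sparing it. An expanding ER full of IgM explains that pattern readily.

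We might also worry about serum albumin, which is rich in disulfides and would precipitate with our sample. Roughly a microliter of leftover medium per million cells could matter, but a couple of ordinary washes should reduce carryover a thousandfold or more, well below that level.

So by day four we expect protein disulfides per milligram to be 3/2, or about 1.5 times the resting value, probably rising alongside IgM secretion. GSH, GSSG and total glutathione per milligram should each stay at about 1.0 times resting, with their ratio unchanged, even though each cell holds twice as much. Our assumptions don't fix protein thiols, but we expect them to be flat or slightly lower: if disulfides initially held roughly 10% of protein cysteine and now hold 15%, thiols fall by about 6%. Protein-bound glutathione isn't fixed either, though it should probably remain small and roughly flat. Multiplying by measured protein per cell will recover the threefold disulfide increase.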